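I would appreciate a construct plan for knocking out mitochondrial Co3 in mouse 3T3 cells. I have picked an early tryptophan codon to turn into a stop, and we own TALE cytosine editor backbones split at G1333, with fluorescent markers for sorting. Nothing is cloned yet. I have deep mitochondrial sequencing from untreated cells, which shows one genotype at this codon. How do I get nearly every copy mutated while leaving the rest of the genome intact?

Editing appears in your reads when two TALEs bind across a spacer and their deaminase halves reassemble. The arrangement of those halves influences which strand is edited, probably by setting how the enzyme faces the helix. Assigning them arbitrarily can therefore make a good site look poor.

1. Find the cytosine and confirm that it follows a thymine. Co3's coding sequence is on the light strand, and tryptophan stops edit the noncoding strand, so yours is on the heavy strand.

2. Design two TALEs per side, with spacers of 14–20 base pairs, the target near the centre and few other editable cytosines.

3. Attach G1333-C to the light-strand TALEs, opposite your cytosine, and G1333-N to the heavy-strand TALEs. This matters most. From the N terminus, each monomer needs a mitochondrial targeting signal, TALE, deaminase half and uracil glycosylase inhibitor.

4. Test one pair against its reciprocal, sequencing sorted cells after a week. The rule rests on one mouse line and does not cover spacer-edge targets, G1397 splits or zinc fingers.

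5. Compare all four pairings in the better orientation by whole mitochondrial genome sequencing. Penalize off-target sites above 5% heteroplasmy. A good pair may edit roughly half the copies per round.

6. Calculate mean cytosine-to-thymine frequency at non-target positions, divided by that in untreated cells. Strong expression can give several times background or more, especially with active pairs.

7. If the ratio is high, insert a hammerhead ribozyme between the stop codon and polyadenylation signal, or join the monomers with T2A. Combining them can reach background. Plasmids carrying both halves may need bacterially expressed DddIA inhibitor during cloning.

8. Recheck target editing, which may fall. Allow about four rounds to approach homoplasmy, possibly more at reduced expression, and sequence the final line.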